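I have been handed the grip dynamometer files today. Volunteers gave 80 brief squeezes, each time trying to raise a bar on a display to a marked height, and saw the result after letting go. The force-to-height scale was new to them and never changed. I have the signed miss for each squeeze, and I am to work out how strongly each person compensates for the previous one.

Nothing moves here, but they still had to learn the scale. If I fit everything, those big, one-sided opening misses will lower the rate, and I will largely be measuring acquisition. I need each person's settled squeezes. I will start with the last ten, extend backward one at a time to the first, and keep the span whose robust mean error has the narrowest 95% confidence interval. Once a plot shows that span is flat and near zero, I will robustly regress error change on current error there, with an intercept, and take minus the slope.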